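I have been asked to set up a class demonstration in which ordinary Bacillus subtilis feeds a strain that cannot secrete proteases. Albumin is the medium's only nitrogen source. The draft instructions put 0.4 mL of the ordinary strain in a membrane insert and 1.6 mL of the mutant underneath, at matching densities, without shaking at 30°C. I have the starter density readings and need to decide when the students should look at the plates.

Any turbidity the students see will come from nitrogen released by protease. Only the producers pay for that enzyme, while cells on both sides eat the products. If mutants take too much, producers probably cannot multiply enough to keep digestion going. So I cannot assume that a small producer inoculum just means a longer wait.

First, is the enzyme essential? It is, since the recipe offers no other nitrogen.

Next I need the non-producer fraction over all the connected liquid: f = DnVn / (DnVn + DpVp), with D for density, V for volume, n for non-producers and p for producers. My densities cancel, giving 1.6 / 2.0 = 0.8.

What should that do to yield? As rough, unfitted guides for Bacillus, I expect to lose a third at 0.1, nine-tenths at 0.5, and nearly everything above 0.75. The draft could leave both compartments clear. I will put producers underneath, making f = 0.2, and keep the original arrangement to illustrate collapse.

I still need a rehearsal. The Bacillus evidence is narrow, and other labs get mixed results with other organisms, where mixtures may catch up or come out ahead. Swapping changes position as well as ratio, so I will hold producers in the well and adjust densities to give fractions of 0.1, 0.2, 0.5 and 0.8 at several albumin concentrations.

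I will record total yield by summing density times volume over both compartments. I will also divide the final mutant fraction by the initial one, since mutants may gain share in a poor culture.

Producers facing cell-free medium will tell me whether dilution alone explains weak growth. The same pairings on glutamate should let both strains grow.

I will initially allow three days for glutamate and nine for albumin, but follow each mixture until it plateaus before fixing the class date. If a well stays clear, I will not call it dead, because starved Bacillus forms spores.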